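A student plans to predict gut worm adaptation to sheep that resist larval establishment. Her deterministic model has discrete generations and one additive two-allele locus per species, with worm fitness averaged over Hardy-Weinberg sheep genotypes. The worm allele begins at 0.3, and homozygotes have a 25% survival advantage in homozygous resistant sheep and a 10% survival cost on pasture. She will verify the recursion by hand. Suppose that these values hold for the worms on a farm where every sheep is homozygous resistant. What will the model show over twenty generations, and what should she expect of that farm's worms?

With every sheep homozygous resistant, the averaging over host genotypes drops out. Survival in the sheep and on pasture multiply, so the adapted homozygote has a relative fitness of 1.25 × 0.90 = 1.125. The heterozygote has 1.125 × 0.95, or about 1.07, against 1 for the other homozygote. The allele is therefore favoured at every frequency, and its odds rise by about 6% per generation.

If the farm were to contradict a correctly checked recursion, the fault would lie in an assumption that hand calculation cannot test. The obvious candidate is discrete generations, since real larvae linger on pasture and adults of different ages breed together. That reservoir delays the response in calendar time, but it mostly does so by lengthening the average generation. Each larva must still survive pasture and establish in a resistant sheep to reproduce, and both effects are already in the fitness values. There are no susceptible sheep here to provide a refuge from selection, so the direction holds and the rate per generation should change little.

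Skewed burdens could also matter, because a few sheep may supply most of the eggs, increasing drift and inbreeding. However, drift would rival a 6% advantage only with an effective population in the tens to low hundreds, whereas a flock usually carries many thousands of breeding worms or more. Modest inbreeding matters little when heterozygotes are intermediate.

Her model should show a steady rise from 0.30 to about 0.44 at generation ten and about 0.59 at generation twenty, with adapted homozygotes increasing from 9% to roughly 34%. She should expect much the same of the farm's worms: substantial but incomplete adaptation, with mean establishment about 7% higher than at the start. To express that in years, she should use a generation time that includes the wait on pasture.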